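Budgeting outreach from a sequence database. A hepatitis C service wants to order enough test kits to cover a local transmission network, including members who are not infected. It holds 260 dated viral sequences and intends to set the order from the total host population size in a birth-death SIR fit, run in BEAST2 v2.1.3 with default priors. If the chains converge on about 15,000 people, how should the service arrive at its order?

Re-estimate the population before pricing anything. With idealized simulated epidemics, that BEAST2 setup converges yet makes population size N roughly five times too large, and transmission rate β typically ten times too small. The order would inherit any such error. Labs get differing results, so run several simulated dated alignments like yours, with known N and β, through your settings and see whether those values come back.

Obtain N and β by approximate Bayesian computation with a tree-shape kernel, which does much better in simulation, although accuracy on real sequences is unestablished for both methods. Start with a rooted, time-scaled maximum-likelihood tree. At each chain step, simulate ten trees and randomly prune them to 260 tips. Ladderize all trees, scale each by its mean branch length, and average the normalized subset-tree kernel scores against yours (decay 0.35, branch-length tolerance 2). Use bounded uniform priors and about 10,000 steps, easing the acceptance tolerance from 0.02 to 0.01.

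Leave removal and sampling rates with BEAST2, and cost the kits across the new interval for N.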